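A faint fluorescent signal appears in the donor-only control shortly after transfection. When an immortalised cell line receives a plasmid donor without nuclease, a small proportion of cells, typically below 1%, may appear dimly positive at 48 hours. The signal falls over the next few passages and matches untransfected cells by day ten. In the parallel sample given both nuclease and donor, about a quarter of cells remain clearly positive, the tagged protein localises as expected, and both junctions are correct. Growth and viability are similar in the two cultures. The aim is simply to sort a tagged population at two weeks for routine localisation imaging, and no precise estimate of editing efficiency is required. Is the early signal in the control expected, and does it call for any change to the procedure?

Yes, the early signal is expected, and the procedure needs no change. Unintegrated donor plasmid often gives a little transient expression, which disappears as division dilutes it. Your control is back to baseline by day ten, while the persistent signal, expected localisation and correct junctions in the nuclease sample all support a true knock-in.

Go ahead and sort at two weeks. Gate on live single cells, set the threshold with the donor-only or untransfected culture, and collect the main positive population rather than just the brightest few, which can favour extra copies or abnormal expression. With a quarter of cells positive, two million should comfortably yield 100,000 or more for expansion. Freeze a few vials early so you can return to low-passage cells for imaging.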